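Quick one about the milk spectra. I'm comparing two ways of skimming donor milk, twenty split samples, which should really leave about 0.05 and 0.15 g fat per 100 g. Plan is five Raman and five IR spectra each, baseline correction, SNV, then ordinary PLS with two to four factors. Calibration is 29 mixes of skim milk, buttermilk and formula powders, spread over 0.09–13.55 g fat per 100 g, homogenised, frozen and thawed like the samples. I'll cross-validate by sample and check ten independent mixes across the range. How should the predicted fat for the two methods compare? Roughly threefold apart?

On paper, yes, 0.15 against 0.05 is threefold. But your calibration spans over a hundred times that gap, and the fattiest mixes will dominate the PLS fit. Any curvature, including that introduced by SNV, can bias the bottom end by roughly 0.1 g per 100 g or more, and 0.05 is below your lowest standard. Full-range validation could still look excellent. Pairing and replicates reduce noise, and a shared offset cancels in the difference, but adding just 0.1 turns threefold into 1.7-fold.

So don't expect a reliable threefold ratio; you may even get negative predictions. Recalibrate over about 0–0.5 g per 100 g and check skimmed donor samples against Röse-Gottlieb extraction.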